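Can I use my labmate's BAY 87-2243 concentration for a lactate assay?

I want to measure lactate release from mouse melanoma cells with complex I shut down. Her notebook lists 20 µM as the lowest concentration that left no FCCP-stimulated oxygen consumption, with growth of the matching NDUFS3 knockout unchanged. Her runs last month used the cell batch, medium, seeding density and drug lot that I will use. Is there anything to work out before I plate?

Best answer: Copying a concentration is what most people do, and it goes wrong when the number comes from a different model. With this compound, a dose that fully blocks one line can fall short by an order of magnitude or more in another, while still slowing growth enough to look convincing.

Your number, however, comes from your own cells under your own conditions. Your labmate has shown that it removes maximal respiration and spares cells lacking the target. Use 20 µM without repeating her titration. There is no reason to lower it because published potencies look smaller.

Dilute a fully dissolved 20 mM stock 1:1,000 and give the controls 0.1% DMSO. Start both groups in fresh medium, include cell-free wells, and collect samples while lactate is still accumulating linearly. Subtract the cell-free concentration, multiply by the medium volume, and divide by the elapsed time and the average cell number. Compare treated and control rates across independent cultures, and read the difference as the response to complex I blockade.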